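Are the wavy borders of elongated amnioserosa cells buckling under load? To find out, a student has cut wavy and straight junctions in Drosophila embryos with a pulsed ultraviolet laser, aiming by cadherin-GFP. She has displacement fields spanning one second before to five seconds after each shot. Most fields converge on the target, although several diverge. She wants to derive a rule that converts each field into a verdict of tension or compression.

The usual rule equates outward movement with tension, but it assumes that only the junction was damaged.

Start with the geometry. For a cut at c, the direction inward from position p is c−p. A displacement v therefore points inward when cos θ = v·(c−p)/(|v||c−p|) is positive.

Next consider what produced v. The laser damages a volume, and these thin cells overlap, so that volume can include a nucleus, even a neighbour's. Nuclear hits correlate with outward movement here, although the mechanism is unknown. A negative cosine thus has two possible sources, which cadherin cannot distinguish.

It follows that nuclei must be observed independently. Add histone-RFP, take a stack just before firing, and avoid every nucleus by the damage distance seen in pilot cuts. Reimage afterwards, score hits blind to direction, and report them separately. Test the association with deliberate cuts over nuclei.

Her diverging fields remain unexplained, and suggest tension only if they recur with nuclei spared. Converging fields are consistent with compression, but do not exclude leakage or wound contraction.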